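Dark-adapted fluorescence is used as a quick check on algal photosynthesis. After long storage, however, the ratio can stay reassuring while electron transport is unmeasurable. It reflects the potential efficiency of the remaining photosystems, without making them sustain any work.

Blots of zinc-finger preparations are similarly generous. The right band commonly appears even when, for unknown reasons, the protein yields no DNA-binding motif. My note on both is that demonstrating presence leaves performance untested.

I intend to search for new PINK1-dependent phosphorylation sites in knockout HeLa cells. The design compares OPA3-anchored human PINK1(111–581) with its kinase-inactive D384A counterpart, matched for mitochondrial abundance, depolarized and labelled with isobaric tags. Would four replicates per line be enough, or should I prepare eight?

Either number presumes that one line is active, and my only evidence would be abundance, as weak a witness as the ratio or the band. I might compare two silent kinases and conclude that there are no new sites.

Anchored PINK1 can accumulate yet detectably phosphorylate neither ubiquitin nor Parkin after depolarization, probably for lack of engagement with the TOM import complex. Reports conflict, since some anchored fusions recruit Parkin, so I'll check mine.

I'll blot phospho-Ser65 ubiquitin after three hours of vehicle or 10 µM CCCP, adding wild type and HSP60-presequence PINK1(111–581). That fusion has both better predictors of activity: TOM delivery and the intact helix starting at Ile111. Then I'll set replicates from the variability of a line that clearly exceeds D384A.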